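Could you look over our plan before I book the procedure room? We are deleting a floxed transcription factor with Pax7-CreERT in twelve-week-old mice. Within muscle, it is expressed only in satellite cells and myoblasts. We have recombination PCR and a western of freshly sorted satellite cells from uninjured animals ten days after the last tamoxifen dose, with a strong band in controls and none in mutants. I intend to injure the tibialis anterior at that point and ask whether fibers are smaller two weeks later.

Go ahead with one injury on the schedule you propose. That design becomes misleading when a protein outlasts its gene. CaMKII, for example, appears able to survive for three months or more in resting satellite cells, so it calls for a preparatory injury, full repair and a check of depletion before a second, measured injury. Your western shows that you have no such reserve to clear. The cells were freshly sorted from uninjured muscle, so the loss cannot be explained by division in culture, and you sampled them on the day you intend to injure. The existing fibers do not express your factor either.

I would run it as follows.

1. Assign mutants, floxed littermates without Cre, and Cre-only controls, matched for age and sex. Six to eight per group is a sensible starting point, which you should adjust for your own variability and the smallest difference you care about.
2. Give every animal the tamoxifen course you used for the western.
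3. Ten days after the final dose, inject cardiotoxin into one tibialis anterior, keeping the opposite leg as an uninjured reference.
4. Collect both muscles after 14 days, section them at the same level, and stain for laminin, Pax7 and nuclei.
5. With genotypes concealed, measure the cross-sectional area of centrally nucleated fibers throughout each injured section. Count Pax7-positive cells in the uninjured leg to see whether deletion alone has changed the pool.
6. Compare the groups using one summary value per mouse, and report the difference with its confidence interval.

An extra round of damage would cost you about two months and make the answer harder to read, because any defect in the first repair would carry into the next. If your fibers turn out normal in size, leftover protein is an unlikely explanation.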